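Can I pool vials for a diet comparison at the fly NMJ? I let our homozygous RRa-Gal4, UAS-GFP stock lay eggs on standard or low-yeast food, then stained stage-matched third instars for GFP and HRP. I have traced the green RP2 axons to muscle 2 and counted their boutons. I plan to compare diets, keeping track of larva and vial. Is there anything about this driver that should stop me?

Rejecting these counts because "RRa only labels aCC in older larvae" would be a mistake. That concern applies after an outcross, when a single driver-GFP copy can leave RP2 undetectable. Your animals came straight from the homozygous stock, so both diet groups have the two copies expected to show RP2. Go ahead with your comparison, accounting for larva and vial instead of pooling everything. Labeling does vary between labs, so confirm in your existing images that muscle 2 is consistently labeled on both foods.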